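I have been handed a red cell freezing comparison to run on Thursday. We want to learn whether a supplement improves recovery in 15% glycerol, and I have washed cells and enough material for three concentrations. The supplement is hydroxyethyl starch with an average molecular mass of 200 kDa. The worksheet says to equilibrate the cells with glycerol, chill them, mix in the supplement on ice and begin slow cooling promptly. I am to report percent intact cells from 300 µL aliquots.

The molecular mass is what catches my eye. A 200 kDa starch stays outside red cells and does its work in the surrounding solution.

I would question the cold addition if this were a small aryl glucoside. β-PMP-Glc can help after 5–10 minutes at room temperature, yet leave recovery below glycerol alone when incubated on ice or frozen at once. The suggested reason, still unconfirmed, is that it needs warmth and time to enter the cell or interact with its membrane. My starch is where it needs to be as soon as it is mixed, and the glycerol has already equilibrated. I will follow the worksheet.

1. I will prepare replicate tubes at the three starch concentrations, plus glycerol-only controls, keeping final glycerol and hematocrit the same throughout.
2. I will add the starch on ice and mix gently but thoroughly, since viscous stocks blend slowly. Controls will get the same handling, and I will keep unfrozen portions to measure background lysis.
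3. I will bring the aliquots to −5°C, nucleate them and hold for five minutes so that all begin freezing alike.
4. I will cool at 1°C/min to −40°C before moving them to −80°C. An earlier move would speed up freezing and change the comparison I was asked to make.
5. I will thaw at 37°C and measure hematocrit, supernatant hemoglobin and total hemoglobin.
6. I will calculate percent integrity as 100 × [1 − (1 − hematocrit) × supernatant hemoglobin / total hemoglobin], entering hematocrit as a fraction.

My report will give each concentration's difference from the control, with the spread among replicates. If the starch does not help, I will take that as its performance under these freezing conditions.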